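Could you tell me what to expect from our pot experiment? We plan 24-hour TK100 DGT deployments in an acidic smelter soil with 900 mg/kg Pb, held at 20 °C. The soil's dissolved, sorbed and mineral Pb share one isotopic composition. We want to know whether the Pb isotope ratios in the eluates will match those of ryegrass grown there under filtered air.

Collecting too little Pb is a concern in clean soil, but is unlikely at your level of contamination. Your plan does resemble one that goes wrong, in which a sampler alters its surroundings and draws on stores that it would otherwise leave alone. TK100 releases protons, and probably for that reason gives Pb concentrations and resupply ratios about three to ten times those from Chelex. That is why resupply is judged with Chelex.

To shift an isotope ratio, though, the extra Pb would need a different signature, and all your pools share one. The sampler may well collect more Pb, but its composition will be the same.

Expect the eluates to match the ryegrass within analytical uncertainty. Deploy TK100 for the 24 hours, elute as usual, and compare the ratios directly, without a second resin or any adjustment for acidification.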